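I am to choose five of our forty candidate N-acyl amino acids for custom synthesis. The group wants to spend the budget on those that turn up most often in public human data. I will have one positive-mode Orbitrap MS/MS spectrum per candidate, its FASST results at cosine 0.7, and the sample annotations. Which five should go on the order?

My order depends on a ranking, and the ranking depends on hit counts. With these lipids and this kind of search, most hits fall below 0.7 when scored against the raw spectra. Nobody knows why. I can't assume that all forty candidates will lose the same share, so dividing by one factor won't settle the ranking.

I'll send the universal spectrum identifiers for every query and hit pair to the GNPS spectrum resolver, keeping the search's settings, and record the raw cosine. Pairs I can't retrieve get their own tally, since they have no score. I'll keep those above 0.7 that meet the search's matched-ion minimum, and only then attach annotations and count human matches.

The group should see each candidate's count before and after, and whether the top five change. Discarded hits aren't necessarily misidentified, and survivors stay putative until checked against standards. Still, this gives me counts that meet our stated cutoff. I'll order the five that lead after filtering.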